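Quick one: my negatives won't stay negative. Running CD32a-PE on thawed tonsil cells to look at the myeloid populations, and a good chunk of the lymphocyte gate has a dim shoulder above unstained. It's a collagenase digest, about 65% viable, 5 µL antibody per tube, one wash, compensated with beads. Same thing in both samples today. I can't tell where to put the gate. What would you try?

I'd add a viability dye and titrate the antibody first, with CD19 and CD3 in the same tube. In tonsil the shoulder is probably B cell staining, with dead cells adding background.

1. Your antibody may be seeing CD32b on B cells, which often make up half or more of tonsil lymphocytes. Check the clone, since FUN-2, AT10 and FLI8.26 recognise both CD32a and CD32b. Even IV.3 can bind CD32b near saturation, and Fc block won't prevent it. With IV.3, add unlabelled aglycosylated anti-CD32b (2B6, 10 µg/mL) for 15 minutes on ice, then stain without washing. The cross-reaction varies between labs, so compare with and without 2B6, and keep it in if the B cells drop.
2. Dead cells are also a strong suspect at 65% viability, because they bind antibody nonspecifically and a scatter gate won't remove them all. Use a fixable dye in protein-free PBS before staining. Thawing with DNase I at about 50 to 100 µg/mL and filtering will also reduce sticky clumps.
3. Too much antibody with only one wash lifts the negatives. Try 5, 2.5, 1.25 and 0.6 µL per million cells in 100 µL, wash twice with 2 mL, and choose the amount that best separates myeloid cells from T cells. Block first with 5 to 10% human serum, checking once that it doesn't cost you specific signal.

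To tell these apart, plot PE against the viability dye, then look at live singlet B and T cells separately. A shoulder confined to live B cells is the first problem, one that disappears with the dead cells is the second, and one on both B and T cells that shrinks with dilution is the third. If it instead tracks another bright marker and persists without the PE antibody, check compensation.

For the gate, identify your myeloid cells first as live, CD45 positive, CD3 and CD19 negative singlets, then use HLA-DR, CD11c and CD14. Set the threshold with a PE fluorescence-minus-one control on each population, because myeloid cells are more autofluorescent than lymphocytes. If there's still no clean split, report median PE above that control rather than percent positive.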